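Leaving a reagent out removes its incidental effects along with its intended one, so the difference can overstate what the intended one does. Lipid-protein particles that ferry a signaling protein to mouse blood stem cells can increase cell numbers with nothing aboard. Measured against buffer, that growth is attributed to the passenger.

Likewise, Gal4, which activates introduced genes in fly muscle, can weaken responses to single packets of transmitter without any such gene. Measured against wild type, the gene takes the blame. Neither mechanism is known, but both controls omit the vehicle.

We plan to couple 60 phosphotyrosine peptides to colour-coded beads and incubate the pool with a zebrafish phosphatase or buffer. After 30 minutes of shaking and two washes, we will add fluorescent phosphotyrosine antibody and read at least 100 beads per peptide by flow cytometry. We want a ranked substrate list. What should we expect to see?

Our vehicle is the enzyme protein, its passenger is catalytic activity, and the buffer beads see neither. Substrate beads should dim, but so might beads on which protein merely shields the peptide, putting false entries high in the ranking. On slides, inactive mutant can give more hits than active enzyme, for undetermined reasons. Whether beads behave similarly must be tested.

Do not record a fall in fluorescence as dephosphorylation until these steps are complete.

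1. Run a catalytic mutant at equal concentration. Unlike an empty particle, it may trap true substrates, so do not automatically subtract its hits.
2. Run enzyme with 100 µM orthovanadate, which should protect the signal but cannot alone exclude shielding.
3. Stain a portion of treated beads for bound enzyme.
4. Assay soluble hits, a random non-hit and a known substrate by HPLC, and accept only peptides that form product.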